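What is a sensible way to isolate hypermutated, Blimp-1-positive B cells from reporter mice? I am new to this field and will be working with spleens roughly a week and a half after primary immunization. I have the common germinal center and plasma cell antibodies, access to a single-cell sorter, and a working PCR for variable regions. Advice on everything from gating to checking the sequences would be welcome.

The decision that matters most is how you treat cells with little GL7. Germinal center cells seem to give up this marker as Blimp-1 increases, so insisting on it loses a mutated, more differentiated population. Accepting every reporter-positive cell lets in mostly germline ones. Reporter brightness separates the two.

Begin with all B220-positive, IgD-low, CD95-positive cells and put GL7 and the reporter on one plot. Establish reporter background using germinal center cells from a wild-type mouse. Positive signal should span around 1.5 to 2 logs. Cut that into dim and bright, placing the line near where CD138 becomes common.

You want three groups: dim with GL7, bright with GL7, and bright with low or absent GL7. Skip dim cells lacking GL7, which are probably extrafollicular. Also skip classic B220-intermediate, CD138-positive plasma cells, which glow brightly but are mostly unmutated at this point. CD138 by itself is no reason for rejection, as late germinal center cells carry it. Light or dark zone gating would also lose wanted cells.

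Turn on index sorting so you can review B220, CD95 and CD138 for wells near the plasma cell boundary. Go directly to PCR, because only a few percent of bright cells will clone on feeders.

Next, sequence a small sample of each group, including the skipped neighbors, since that is how you discover what you are missing. Follicular B cells give your error floor, and reporter-negative germinal center cells show typical mutation. Remove out-of-frame sequences and those with premature stops. At bases scoring at least Q30, divide germline mismatches by bases assessed and multiply by 100. A group qualifies if most of its cells exceed the floor.

Do run that check, as support is modest, particularly for discarding the dim cells, and comes from a heterozygous GFP knock-in with sheep red cells. Other reporters, tissues or antigens may differ, and later or boosted plasma cells may be well mutated. Mutations alone prove neither ancestry nor antigen binding.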